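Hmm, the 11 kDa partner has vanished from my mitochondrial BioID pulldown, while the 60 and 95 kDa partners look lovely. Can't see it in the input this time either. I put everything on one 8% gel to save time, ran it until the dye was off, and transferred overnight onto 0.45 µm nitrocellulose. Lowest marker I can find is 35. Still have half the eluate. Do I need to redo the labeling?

No, you probably don't need to relabel. The 11 kDa partner almost certainly ran off the gel. On an 8% gel it travels with the dye front, and losing both the input band and every marker below 35 fits that. Any that remained could have passed through the 0.45 µm membrane overnight.

Test these conditions on input before spending the remaining eluate:

- Use a 16% Tricine gel, or a 4 to 12% Bis-Tris gel in MES buffer if you want all three partners together. An ordinary 15% gel should also do.
- Stop with the dye about a centimeter from the bottom, and use a ladder that reaches 10 kDa or below.
- Transfer onto 0.2 µm PVDF in 20% methanol without SDS, for about 30 to 45 minutes at 100 V in a cold tank. A second membrane behind the first will reveal any blow-through.

Once the input band is back, run the eluate the same way beside your negative control. If the 10 kDa marker is there but the input stays blank, load more and check the antibody on a previously positive lysate.

If only the eluate is blank, the protein may have few accessible lysines to label, so try co-immunoprecipitation or use it as the bait.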